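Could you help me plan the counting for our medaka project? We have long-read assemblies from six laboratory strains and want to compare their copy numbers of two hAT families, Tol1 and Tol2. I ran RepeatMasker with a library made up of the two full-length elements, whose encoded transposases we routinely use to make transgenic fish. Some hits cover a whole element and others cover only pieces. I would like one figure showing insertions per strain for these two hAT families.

You can go straight to counting. Superfamily totals become unreliable when a library entry carries a name that no transposase evidence supports, because every match inherits that name. Vertebrate entries called Mutator are a known example, and for those I would first align the translated consensus with trusted catalytic domains. Your library, however, holds only two established hAT elements with working transposases. Their classification is settled, and repeating it would add nothing.

Here is the plan.

1. Confirm that all six assemblies were masked with the same program version and sensitivity. Choose one minimum score and match length, and use them throughout.

2. Reconstruct insertions from the pieces. This will affect your numbers most, since an internally deleted or interrupted copy can occupy several output lines. Start with RepeatMasker's ID column, then check that joined pieces lie close together, on the same strand, and in a sensible order along the library element.

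3. Resolve overlapping matches so that each locus is counted once. Inspect a handful in a genome browser to make sure that your joining rule has not fused separate neighbours.

4. Sort the loci into full-length copies, internally deleted copies and remaining fragments. A shortened copy still belongs to its family even if it has lost the coding region.

5. Flag loci at contig ends or beside gaps, and compare assembly completeness before interpreting small differences among strains.

6. Plot the totals for Tol1 and Tol2 in each strain, with the bars divided by length class. Record your thresholds and joining rule in the methods.

Label both families as hAT, just as you intended. Make clear in the caption that the figure covers these two families, since you have not surveyed the rest of the superfamily.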